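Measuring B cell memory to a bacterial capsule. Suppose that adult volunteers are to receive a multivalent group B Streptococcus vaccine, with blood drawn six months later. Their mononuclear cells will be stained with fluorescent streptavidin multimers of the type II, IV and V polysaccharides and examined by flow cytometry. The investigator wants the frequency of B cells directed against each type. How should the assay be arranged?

Pretreat the cells with 10 µg/mL anti-Siglec-9, assign two fluorochromes to each serotype, and count only cells bearing that pair and no other probe colour. Lineage gating and dual labelling alone leave a substantial population that binds several serotypes, in part through Siglecs, notably Siglec-9. Blocking reduces this population, while the exclusive gate keeps the remainder out of the specific counts. Whether the block also changes those counts varies with what the gate has already removed, so establish this by comparing unblocked, isotype-treated and blocked aliquots of a single specimen.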